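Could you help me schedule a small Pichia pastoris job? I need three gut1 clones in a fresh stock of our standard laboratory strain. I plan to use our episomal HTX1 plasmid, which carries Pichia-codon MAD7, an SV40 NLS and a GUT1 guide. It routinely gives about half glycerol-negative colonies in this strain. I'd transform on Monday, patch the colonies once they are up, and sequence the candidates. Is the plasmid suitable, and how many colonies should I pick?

Use the plasmid as it is, and pick about 20 colonies.

The SV40 nuclear localization signal is a problem when human-codon MAD7 is used against GUT1 in this kind of vector. That combination gives few or no mutants, and the signal from the host's Set7 protein does far better. Your construct, though, already edits about half of colonies with this guide in this strain, which is plenty. Rebuilding could even set you back, since MAD7 with Pichia codons can fail with Set7 yet edit with SV40.

1. Transform on Monday by your usual protocol.
2. Patch 20 random transformants onto 1% glycerol minimal plates and YPD, with the parent strain as a control.
3. Choose those that grow poorly on glycerol and normally on YPD. At your usual rate, expect around ten.
4. Streak five or six to single colonies, and sequence across the target site.
5. Grow the confirmed clones without selection, and check that they have lost the plasmid.

Keep SV40, and freeze three clones with confirmed frameshifts.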